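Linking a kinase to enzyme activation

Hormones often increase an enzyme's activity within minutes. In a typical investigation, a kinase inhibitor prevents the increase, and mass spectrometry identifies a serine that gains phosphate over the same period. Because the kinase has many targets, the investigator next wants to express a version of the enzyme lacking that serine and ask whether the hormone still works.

The replacement must leave the resting enzyme functional, since a broken catalyst also ignores hormones. Resemblance to serine does not guarantee this. At Ser-505 of phospholipase D1, alanine reportedly destroys basal activity, whereas the bulkier glutamine removes the site and retains activity, making S505Q the appropriate choice.

One site establishes no general preference, so construct both versions elsewhere. Measure unstimulated activity at matched expression, subtract the empty-vector value, and divide by wild-type activity corrected in the same way. Proceed to hormone treatment only with a mutant whose ratio lies within replicate variation of one.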